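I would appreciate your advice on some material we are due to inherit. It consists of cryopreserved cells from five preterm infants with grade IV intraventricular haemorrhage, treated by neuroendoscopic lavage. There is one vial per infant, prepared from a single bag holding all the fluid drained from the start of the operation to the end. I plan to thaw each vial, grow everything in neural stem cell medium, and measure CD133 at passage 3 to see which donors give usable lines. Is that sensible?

Go ahead and culture the whole of each vial, as you propose.

There is a choice to make when the bloody CSF from before irrigation is still available by itself. You would then grow the main culture from that alone, since it gives some two thirds CD133-positive cells at passage 3 and lavage only about a quarter. Your vials each come from one bag containing the entire drainage, so the fractions are already mixed and cannot be taken apart. Discarding any of the material would only waste cells, and both fluids yield stem-like cells.

Thaw quickly, wash out the cryoprotectant and plate each donor's cells on poly-L-ornithine/laminin in your medium. Refresh it at 24–48 hours, and use 12,000 cells/cm² for later passages. Record the source as mixed CSF and lavage, which will probably give a lower percentage than a pure first draw.

At passage 3, stain for CD133, SOX2 and nestin. Expand the lines that meet your needs, and try magnetic CD133 sorting on those that grow well but fall short on purity.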